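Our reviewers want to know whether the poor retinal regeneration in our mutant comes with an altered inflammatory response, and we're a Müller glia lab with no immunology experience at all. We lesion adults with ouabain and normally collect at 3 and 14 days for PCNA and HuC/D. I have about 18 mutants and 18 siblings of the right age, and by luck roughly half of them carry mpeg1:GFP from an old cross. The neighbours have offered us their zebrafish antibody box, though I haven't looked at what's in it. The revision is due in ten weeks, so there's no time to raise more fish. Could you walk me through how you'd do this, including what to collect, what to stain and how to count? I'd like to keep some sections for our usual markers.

I'd stain cryosections from every fish for L-plastin (Lcp1), a pan-leukocyte marker, and compare cell number, position and shape between genotypes. Count these cells regardless of GFP. Only half your fish carry it, and mpeg1 reporters can miss many apparent macrophages in the first three days after ouabain, despite labelling well in unlesioned and 14 day retina. This is clearest for mpeg1:mCherry, so check the GFP-negative fraction in your carriers at each time point.

Split each genotype into six unlesioned fish, six at 3 days and six at 14 days, spreading the GFP carriers and sexes evenly. That covers baseline, the strong early response and failure to resolve. Lesion both genotypes together, and keep the unlesioned group, because the opposite eye can respond too. Fix overnight in 4% PFA at 4°C and cut 12 to 14 µm sections across six alternating slides, so PCNA and HuC/D get neighbouring sections.

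This week, search the box for L-plastin, 4C4 (microglia and some macrophages), Mpx (neutrophils) and anti-GFP, and test them on old lesioned sections. If L-plastin is missing, order it now, with 4C4 as your fallback. Use the neighbours' dilutions, or start around 1:500 for L-plastin and anti-GFP, overnight at 4°C, with DAPI and a no-primary control. Keep PCNA on separate slides, as retrieval kills native GFP fluorescence and can spoil other epitopes.

Image three or four nonadjacent central sections per fish at fixed settings. Count blind, scoring only cells with an intact nucleus, and normalise to retinal length, because ouabain changes the thickness. Record the layer and whether cells are ramified or rounded, and use percentage stained area where they clump. Stain neighbouring sections for Mpx and with H&E. If neutrophils are rare and irregular, vacuolated, debris-filled cells dominate the lesion, your count approximates microglia plus macrophages. Otherwise, report total leukocytes. Average to one value per fish and test genotype, time and their interaction by two-way ANOVA. Check that HuC/D loss at 3 days is comparable, since unequal damage would itself change inflammation.

Counts won't reveal cytokine changes, so if your protocol allows bilateral lesions, freeze the second retina for il1b, tnfa and il10 qPCR. Otherwise, use HCR for il1b on spare slides. Lesioning by week two should leave you time for restaining, and I'd describe any difference as associated with poor regeneration, without claiming cause.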